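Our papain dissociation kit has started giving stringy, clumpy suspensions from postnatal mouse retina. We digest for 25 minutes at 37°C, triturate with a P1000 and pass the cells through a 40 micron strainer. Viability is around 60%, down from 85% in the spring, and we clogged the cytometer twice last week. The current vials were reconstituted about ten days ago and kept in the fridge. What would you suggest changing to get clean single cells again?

Start with freshly reconstituted papain and DNase. The strings are almost certainly DNA from ruptured cells, and ten days in the fridge can weaken both enzymes. Tired papain makes you triturate harder, which kills cells, and tired DNase leaves their DNA to glue the rest together.

Make up papain on the day at about 20 U/ml, with its cysteine and EDTA activators, and warm it at 37°C for 10 to 15 minutes until clear. Add DNase at about 100 U/ml to both the digest and the trituration medium. It needs magnesium and calcium, and shouldn't be vortexed. Freeze spare DNase in single-use aliquots. If the kit uses bicarbonate-buffered Earle's solution, equilibrate it with 5% CO2, since a pink or purple solution is alkaline enough to hurt viability.

The next suspect is mechanical damage. Let the tissue settle, replace the papain with ovomucoid inhibitor plus DNase, and give it only five to ten slow strokes without bubbles. Collect the cloudy supernatant and work only on the remaining pieces. If your pups differ in age from the spring ones, adjust the digest too, trying 10 to 15 minutes for the first postnatal week and 20 to 30 for older retinas.

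To tell these apart, digest one retina with the old reagents and its partner with fresh ones, checking viability before and after trituration and washing. If fresh reagents fix it, you're done. Tissue that resists breaking up is underdigested, while tissue that falls apart easily but gives dead cells is probably overdigested. Strings that clear after five minutes with extra DNase confirm free DNA.

Before flow, spin at 200 to 300 g for five minutes, through the kit's albumin-inhibitor cushion if it has one. Resuspend at 1 to 5 million cells/ml in cold buffer with 0.5% BSA, magnesium and DNase, without EDTA, and strain immediately before loading. If fresh vials still fail, try a new lot, or a five to ten minute trypsin digest with DNase for young retinas.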